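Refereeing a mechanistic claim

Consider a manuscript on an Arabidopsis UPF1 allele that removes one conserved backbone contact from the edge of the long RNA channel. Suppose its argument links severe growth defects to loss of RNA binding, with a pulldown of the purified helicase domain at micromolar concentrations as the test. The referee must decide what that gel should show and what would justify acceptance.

Only one contact among many is missing, so provisionally expect a band near wild type. The isolated human helicase domain carrying R843C can give one at such concentrations, despite that mutation's pronounced cellular effects. Whether other contacts compensate or saturation hides a loss, a strong band is no reason to reject the experiment. Because reports from different groups conflict, ask for mutant, wild type and RNA-free beads side by side under the authors' conditions, quantified against input. Accept "non-binding" only for recovery at background, and make Kd measurements a condition of publishing any affinity claim.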